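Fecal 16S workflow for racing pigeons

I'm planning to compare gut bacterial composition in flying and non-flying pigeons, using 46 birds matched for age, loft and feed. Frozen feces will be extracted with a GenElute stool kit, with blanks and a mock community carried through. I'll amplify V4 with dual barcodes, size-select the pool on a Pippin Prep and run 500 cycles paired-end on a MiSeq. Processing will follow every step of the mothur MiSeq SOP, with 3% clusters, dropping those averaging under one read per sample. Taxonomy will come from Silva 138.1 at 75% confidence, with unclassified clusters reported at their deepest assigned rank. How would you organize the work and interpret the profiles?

Pigeon droppings contain urates and feed residue, which can lower DNA yield or inhibit PCR. Column washing should remove most inhibitors, and distortion would require poor amplification concentrated in one group. Sampling the fecal portion and testing a dilution of weak extracts is sufficient. Freezing and lysis may favour some taxa, but both groups share that treatment, and a whole-cell mock will reveal substantial lysis bias.

The primers also amplify chloroplast and mitochondrial sequences from seeds. These could occupy many reads, but the full mothur SOP removes them, so the cost is depth. Pippin selection is similarly unlikely to skew composition, because bacterial V4 inserts cluster near 253 bases, provided the window allows for adapters and barcodes. Paired 250-base reads overlap almost completely.

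The workflow is sound as planned. Collect and freeze samples consistently, mix groups across extraction batches, and sequence them together with the controls. Check blanks and mock before dropping clusters below about 46 total reads across the birds. Rarefy to a common depth, assessing richness before that filter, and compare composition using Bray–Curtis distances with PERMANOVA and a dispersion check. Interpret differences as relative shifts in fecal bacteria associated with flying, generally at genus level or above, with unclassified clusters kept at their supported rank.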